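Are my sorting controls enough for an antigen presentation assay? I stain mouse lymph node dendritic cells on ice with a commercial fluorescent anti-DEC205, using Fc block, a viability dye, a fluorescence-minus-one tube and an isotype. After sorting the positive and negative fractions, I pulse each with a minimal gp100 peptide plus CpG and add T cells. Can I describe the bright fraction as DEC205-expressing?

A labelled antibody lights up any cell that any part of the reagent binds, including whatever has been attached to it. That matters when a minimal T-cell epitope or a phosphorothioate oligonucleotide is chemically coupled to the antibody. Such cargo can hold the reagent on receptor-negative dendritic cells, even in the cold, and leave fluorescence that excess unlabelled antibody cannot block.

In your protocol, the peptide and CpG go in after the sort, as separate reagents. Neither was attached to the antibody or even present when you measured fluorescence, so neither could have influenced which cells fell in the gate.

So yes, you can call the bright fraction DEC205-expressing, and your controls are appropriate. Use a titrated amount of antibody, exclude dead cells and doublets, and place the boundary using the fluorescence-minus-one tube, with the isotype as a rough check on nonspecific staining. Rerun a little of each sorted fraction to confirm purity. Then pulse equal numbers of cells, wash them and add your T cells.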